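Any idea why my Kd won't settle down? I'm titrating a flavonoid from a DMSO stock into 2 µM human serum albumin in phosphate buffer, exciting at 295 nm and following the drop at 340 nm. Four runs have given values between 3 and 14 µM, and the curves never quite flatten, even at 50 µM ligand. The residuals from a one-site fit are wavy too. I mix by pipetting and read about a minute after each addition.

My best bet is the inner filter effect. Flavonoids absorb at both 295 and 340 nm, so the signal keeps falling after binding saturates. Measure both absorbances at each concentration and multiply the blank-subtracted fluorescence by 10^((A295 + A340)/2) for a 1 cm cell. If their sum exceeds about 0.3, use a shorter path. The quickest test is to repeat the titration into N-acetyltryptophanamide, where a similar drop exposes the artefact.

Next comes poor solubility or oxidation, either of which could explain the scatter between runs. Watch the absorbance spectrum of 50 µM ligand in buffer for 30 minutes. A raised baseline suggests precipitation, so lower the top concentration. Changing bands suggest degradation, so make each point fresh.

DMSO can also alter binding, so hold it constant at 1% or less. Follow one addition for ten minutes to check that a minute is enough.

For the next run, use one lot of fatty-acid-free albumin at 25 °C, with about 15 points from 0 to 25 µM. Fit the quadratic binding equation with a floating plateau, since 2 µM protein depletes the free ligand. Consider a second site only if the corrected residuals still wave, and check that by equilibrium dialysis or calorimetry.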